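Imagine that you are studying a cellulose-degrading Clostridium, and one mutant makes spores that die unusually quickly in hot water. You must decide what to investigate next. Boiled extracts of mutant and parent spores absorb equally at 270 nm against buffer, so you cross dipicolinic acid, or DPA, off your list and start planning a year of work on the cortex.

That whole year rests on a reading that cannot identify DPA. Spores nearly devoid of it can shed other absorbing material with no boiling at all. We don't know how widespread this is, so check. Split each preparation, boil one half for an hour, and leave the other at 37°C. Pellet both, then calculate boiled minus unboiled A270, always within the same preparation. Confirm with terbium fluorescence on both supernatants, using DPA standards. If the DPA turns out to be missing, you already have a likely explanation for the heat sensitivity.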